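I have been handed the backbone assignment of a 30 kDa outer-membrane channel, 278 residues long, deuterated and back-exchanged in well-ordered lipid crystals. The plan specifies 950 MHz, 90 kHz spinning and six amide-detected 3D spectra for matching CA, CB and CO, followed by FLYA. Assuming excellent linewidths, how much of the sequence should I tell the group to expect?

My instinct says most of it. Yet the order is to be reconstructed indirectly, from many parts that resemble each other. In any such puzzle, a few alternatives at each join become an enormous number of plausible wholes. For me, the parts are sets of carbon shifts gathered under an amide, and the joins are matches between sets. Crowded amides probably muddle the sets, and near-identical carbons the joins. Independent runs would then disagree, leaving residues unassigned although their peaks are plainly there.

That argument gives me no number. The working figure for this size, which has little behind it, is as low as a quarter even with superb resolution. I will warn the group that we might get about 70 residues.

I will also amend the plan before we start, since one more pair can lift that to roughly half. After (H)CANH, I will run brief sensitivity tests and choose the 4D CO/CA pair if it is affordable, or else the 3D nitrogen-linking pair. All six originals stay. I will accept shifts agreeing in at least eight of ten runs, check each stretch against the spectra, and put any further effort into manual extension, as extra spectra bring small returns.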